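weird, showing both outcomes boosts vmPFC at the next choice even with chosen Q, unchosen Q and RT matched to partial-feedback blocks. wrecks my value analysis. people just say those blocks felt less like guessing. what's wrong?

Probably nothing is broken, and your participants have told you the likely answer: vmPFC tracks confidence as well as value. Seeing both outcomes makes people surer of their estimates, especially for the option they rarely pick. Matching Q values matches the means but not that certainty, and RT is only a rough proxy for it.

These are the explanations I would test, likeliest first:

1. Confidence differs between blocks. Without ratings, approximate it by fitting a Bayesian learner that tracks a mean and variance for each option, and computing the probability that the chosen one is better. Add that alongside both values and RT on one choice regressor pooled across block types, with orthogonalisation off. Z-score within participant and run, keeping both block types together, since standardising within condition erases the difference you want to explain. If it shrinks the block difference and also predicts vmPFC activity within each block type, that supports confidence.

2. The Q values are matched only under the wrong model. Full feedback encourages people to learn outcomes relative to each other, and they may update the unchosen option at a different rate. Compare models with separate factual and counterfactual learning rates and relative outcome coding, then see whether the boost survives rematching.

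3. The previous outcome is leaking into the next choice. Two outcomes evoke more processing, including relief and regret. Model the obtained and forgone outcomes at feedback, and check whether the boost is largest after short intervals or already present before choice onset.

The quickest first look is to plot the boost against trials since the unchosen option's outcome was last seen in the partial blocks. A gap that grows as that information gets older points to uncertainty.

Your value analysis is probably salvageable. In a second model, give each block type its own choice regressor and value modulators, centred within condition and on a common scale. A constant boost then goes into the onset term, and you can test and compare the value slopes separately. Keep confidence in this model too, because it also rises with chosen Q within blocks and can inflate those slopes.

If confidence and feedback type prove too correlated to separate, report the within-condition slopes. Next time, collect a confidence rating (50% to 100%) after every choice, before feedback, and let it compete with chosen Q, both z-scored. The two signals may coexist, but claim value coding beyond confidence only if Q survives.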